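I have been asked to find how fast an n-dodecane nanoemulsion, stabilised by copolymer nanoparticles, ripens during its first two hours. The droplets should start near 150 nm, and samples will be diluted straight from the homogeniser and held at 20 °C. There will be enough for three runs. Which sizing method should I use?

Dynamic light scattering is the everyday choice, though its z-average condenses all sizes into one value, and such values can conceal a changing spread. In these emulsions it can, for unknown reasons, sit nearly still through weeks of coarsening. That would matter if I were judging storage stability.

But I need only the initial rate in fresh, diluted samples, and over the first two to three hours light scattering does follow their ripening. My whole measurement fits inside that window.

I will record z-averages every few minutes, halve them to get radii, and plot radius cubed against time. Each run should give a roughly straight line, and I will report the mean slope as the initial ripening rate.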